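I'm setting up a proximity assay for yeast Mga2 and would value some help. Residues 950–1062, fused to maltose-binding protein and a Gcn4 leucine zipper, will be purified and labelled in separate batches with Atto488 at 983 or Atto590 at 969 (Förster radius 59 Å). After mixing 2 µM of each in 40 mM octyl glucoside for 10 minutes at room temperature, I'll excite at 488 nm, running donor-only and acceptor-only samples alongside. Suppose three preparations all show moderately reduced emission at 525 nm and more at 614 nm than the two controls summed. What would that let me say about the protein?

Picture a donor-labelled subunit as you mix the batches. It arrives zipped to a partner from its own batch, with detergent around its membrane helix, and must swap partners to join an acceptor. Gcn4 zippers are stable at equilibrium but typically exchange over seconds to minutes, so ten minutes should allow appreciable mixing. Incomplete exchange would only weaken the signal. Even after full exchange, only about half the donors have an acceptor partner, so moderate quenching is what you would expect.

Could an unexchanged dimer transfer energy to passing neighbours instead? At these concentrations they are roughly 100 nm apart, and the protein diffuses only about a nanometre during the donor's few nanoseconds of excitation. With a 5.9 nm Förster radius, substantial transfer by chance needs acceptor approaching millimolar levels, and yours would give roughly 0.1%. Crowding into shared micelles is also minor, because 40 mM octyl glucoside supplies roughly a hundred or more micelles per dimer.

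An emitted donor photon could also be absorbed by a distant acceptor on its way out. Atto590 absorbs weakly at 525 nm, so I estimate a loss of a few percent in a 1 cm cuvette and less in a microcell. That would matter only if your quenching were similarly slight. Your summed controls already cover direct acceptor excitation and donor bleed-through.

You could therefore say that this is genuine FRET between subunits: the construct forms mixed complexes, most simply dimers, in which residue 983 of one chain lies within roughly 8 nm of residue 969 of another at least part of the time. That gives you a working proximity reporter. Because the zipper is there to drive pairing, it doesn't show that Mga2 dimerizes unaided, and an exact distance would require the labelling efficiencies and the fraction of mixed dimers.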